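Five days in 3% serum can leave a colorectal cancer line almost unable to form colonies in soft agar, even though the agar contains 10%. I read that the cause is unknown. Against so low a baseline, cells given a drug during those days can seem to have gained an ability that the line had all along.

What I take from this is that an impressive difference may come from how the control was kept before anyone measured it.

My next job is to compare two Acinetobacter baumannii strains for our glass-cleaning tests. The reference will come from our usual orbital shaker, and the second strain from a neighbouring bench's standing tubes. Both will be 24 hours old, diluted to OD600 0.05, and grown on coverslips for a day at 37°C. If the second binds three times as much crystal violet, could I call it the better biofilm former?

I would be comparing things that reach a common assay by different routes. Cells don't shed their recent upbringing on transfer, so any gap could belong to the route. My shaken reference is in the position of the low-serum control. If shaking holds it down, I will credit the second strain with an advantage it may not have. Strains do vary widely, which would make the mistake easy to believe.

And shaking does hold this species down. Static starters give much more 24-hour biofilm on glass than shaken ones, whatever care goes into matching OD, with quorum sensing the probable explanation. So I couldn't rank the strains on that result. I'll grow three independent starters of each myself, all unshaken in low-salt LB for 24 hours at 37°C, in matching tubes and volumes, and compare those.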